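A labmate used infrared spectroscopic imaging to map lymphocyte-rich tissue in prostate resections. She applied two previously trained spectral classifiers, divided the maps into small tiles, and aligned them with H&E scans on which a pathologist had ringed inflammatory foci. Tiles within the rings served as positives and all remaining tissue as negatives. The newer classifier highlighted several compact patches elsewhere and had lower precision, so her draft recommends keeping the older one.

The recommendation is premature, because the tiles outside the rings were never individually confirmed as negative. Freehand annotation can miss complete foci, whichever instrument is being tested against it. If those compact patches are real, the newer classifier lost precision by being right.

She should gather unringed tiles with unusually high scores from either classifier, for example those beyond the slide's upper quartile plus 1.5 times its interquartile range. To these she should add an equally large random sample of other tiles and a set of ringed ones. A second pathologist should then grade tile-sized H&E crops from 1 to 3 in random order, unaware of their source or spectral score.

The controls make those grades interpretable. Disputed tiles that exceed the random sample on a one-sided rank-sum test and look like ringed tissue indicate overlooked foci. Tiles that look like the random sample support her original reading.

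Having chosen the positive grade beforehand, she should rescore with reviewed tiles corrected, and again with disputed tiles omitted. If either reverses her ranking, the draft should leave the choice open.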